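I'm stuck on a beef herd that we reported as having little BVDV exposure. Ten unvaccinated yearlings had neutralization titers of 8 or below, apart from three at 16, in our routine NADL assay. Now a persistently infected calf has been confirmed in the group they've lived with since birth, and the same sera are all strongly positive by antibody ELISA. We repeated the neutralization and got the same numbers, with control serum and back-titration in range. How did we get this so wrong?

My best bet is an antigenic mismatch between the herd's virus and your challenge strain. NADL is BVDV-1a, and cattle infected with BVDV-2 can neutralize it poorly despite high titers against their own virus. A divergent BVDV-1 subtype comes next, with HoBi-like or border disease virus worth considering if geography or sheep contact fits. ELISAs detect more broadly conserved epitopes, while your controls only show that the assay works for NADL.

Retest the same sera against NADL and a BVDV-2 strain side by side, adding your locally common subtype if available. Use about 100 TCID50 and take dilutions to at least 1:4096, since animals living with a persistently infected calf usually reach hundreds or thousands against a matched virus. Meanwhile, type the calf's virus by sequencing the 5' UTR or Npro.

Collect blood from that calf before it is culled, because its isolate gives you the decisive comparison if the reference strains don't. It will be noncytopathic, so read that assay by immunostaining. If titers are low even against the isolate, have a reference laboratory repeat both tests.

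Amend the report now to say that the group was exposed, and advise removing the calf and testing the herd for other persistently infected animals, including its dam and calves born over the next nine months. For future screens, use both BVDV-1 and BVDV-2, or start with ELISA.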